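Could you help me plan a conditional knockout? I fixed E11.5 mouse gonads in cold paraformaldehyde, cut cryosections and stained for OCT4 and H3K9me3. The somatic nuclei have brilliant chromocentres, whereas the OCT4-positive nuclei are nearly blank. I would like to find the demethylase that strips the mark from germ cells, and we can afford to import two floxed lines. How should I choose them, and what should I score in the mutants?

Hold the mouse order, because the erasure you want to explain probably does not happen. Routine fixation can leave E11.5 germ cells looking negative although they retain H3K9me3. Bright somatic chromocentres cannot exclude this, since those cells stain well regardless.

Thaw spare slides, wash them in PBS and fix them again for 30 minutes at 37 °C. Using 4% paraformaldehyde is reasonable. Rinse, block and stain as before, without heat retrieval. Alongside, run a slide given ten minutes at room temperature, which is too little to preserve the signal, and image both identically.

Next, dissociate fresh gonadal regions and let the cells dry slowly on slides coated with 1% paraformaldehyde and 0.15% Triton X-100, pH 9.2. The support for post-fixing is limited and qualitative, so these spreads are your independent check. Compare germ and somatic mean intensities over whole nuclei and DAPI-dense regions.

Expect a somewhat reduced but persistent mark. Pursue erasure only if both preparations show absence, and score any eventual mutants with both as well.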